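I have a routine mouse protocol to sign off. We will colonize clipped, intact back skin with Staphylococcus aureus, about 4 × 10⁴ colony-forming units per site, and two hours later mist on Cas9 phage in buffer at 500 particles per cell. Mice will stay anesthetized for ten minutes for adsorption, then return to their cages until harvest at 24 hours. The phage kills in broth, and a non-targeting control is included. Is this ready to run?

The schedule protects the moment of delivery and makes no provision for the hours afterwards. That would do for something that arrives ready to act. A gene, though, does nothing until its host expresses it, so conditions have to suit the host for as long as that takes.

Our ten minutes may well get the DNA in. But the mist will be gone in about fifteen, and Cas9 killing takes hours even in broth. Drying probably shuts down production of the nuclease and its guide. The error would run towards no effect, and the control wouldn't reveal why. We could spend a month redesigning a guide that works.

So it isn't ready. On intact skin, this dose in plain liquid can give no detectable killing, while hydrogel lets the same dose reduce counts. I can't rule out better retention as the reason, but the change is the same either way.

Each site needs 2 × 10⁷ particles, so I'll fold 10 µL at 2 × 10⁹/mL into 40 µL of sterile water-based gel, checked for harmlessness to phage and strain. Non-targeting and phage-free controls get the same gel. We'll spread it over the whole patch, leave it wet, and let each mouse recover alone without loose bedding. First I'll time how long it stays moist, and if that falls short of the broth killing time, every group gets a non-absorbent cover.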